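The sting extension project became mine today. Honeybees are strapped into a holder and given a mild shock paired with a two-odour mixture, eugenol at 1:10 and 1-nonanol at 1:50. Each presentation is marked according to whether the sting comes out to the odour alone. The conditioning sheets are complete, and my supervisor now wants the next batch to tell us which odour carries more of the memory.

An all-or-none reflex cannot distinguish weak from strong memories once the stimulus is intense enough to trigger both. At training strength, my two odours could therefore tie despite unequal learning.

I will first present both at 1:500, ten times weaker than the lower training concentration, then at the stronger levels, comparing response proportions with the mixture. Separate bees must show that both are learnable and distinguishable at 1:500. I am borrowing this margin from limited proboscis work, so I will pilot it, diluting more if both stay high and less if both vanish.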